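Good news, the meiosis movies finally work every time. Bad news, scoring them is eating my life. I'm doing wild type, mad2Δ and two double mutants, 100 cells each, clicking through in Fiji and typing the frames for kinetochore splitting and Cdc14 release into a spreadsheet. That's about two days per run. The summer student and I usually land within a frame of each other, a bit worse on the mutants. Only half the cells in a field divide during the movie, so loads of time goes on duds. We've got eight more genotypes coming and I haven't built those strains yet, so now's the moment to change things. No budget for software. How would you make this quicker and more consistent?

Change the anaphase marker before building those strains. In mad2Δ, Cdc14 release often precedes kinetochore splitting, so it can exaggerate how short metaphase I is. Use Rec8-GFP with red kinetochores, remaking your current four too. In your spreadsheets, check release minus splitting and keep any negative values, since dropping them removes the affected cells.

Then have a script find the dividing cells and propose frames for you to confirm. Agreement within a frame is already good, so the main gain is speed.

Start with a Fiji macro that projects each movie, corrects drift and crops every cell into a montage, so duds take a glance. Then use Cellpose and TrackMate, both free, to follow cells and extract traces. Call splitting when two kinetochore clusters persist for two frames, and anaphase at abrupt, sustained loss of bulk Rec8, calibrated against poleward separation. Time kinetochore reclustering (prophase exit) to splitting separately, as mad2Δ lengthens it. Test against hand scoring, especially the mutants, and review calls blind to genotype. Keep counting nondividers, since that could be a phenotype.

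Consider putting GAL-NDT80 and Gal4-ER in the parents. Adding 1 µM estradiol after about six hours in sporulation medium releases cells from prophase together, usually giving far more divisions per movie. The arrest can alter timing, so pilot wild type and mad2Δ first. If prophase matters to your question, keep native NDT80. A spindle pole tag is also worthwhile if you have a spare channel, since pole distance is easy to measure automatically.

If automation proves fiddly, keep the montages and add a macro that logs frames by keypress, which at least ends the typing.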